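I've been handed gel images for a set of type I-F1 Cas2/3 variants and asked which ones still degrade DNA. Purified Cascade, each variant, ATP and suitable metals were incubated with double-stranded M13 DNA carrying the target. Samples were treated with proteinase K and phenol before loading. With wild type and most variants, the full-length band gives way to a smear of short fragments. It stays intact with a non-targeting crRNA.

M13 with type I-F1 makes me pause, because Cascade alone can suppress its plaques and hide a dead Cas2/3. If these were plaque counts, I would want a multicopy plasmid transformation test with a Cascade-only baseline.

But I am looking at the DNA itself, with the proteins stripped off. Binding cannot turn a full-length molecule into short fragments, so the ordinary reading holds. I'll measure the intact DNA remaining relative to the non-targeting lane, compare each variant with wild type, and report those that fragment it as active under these conditions.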